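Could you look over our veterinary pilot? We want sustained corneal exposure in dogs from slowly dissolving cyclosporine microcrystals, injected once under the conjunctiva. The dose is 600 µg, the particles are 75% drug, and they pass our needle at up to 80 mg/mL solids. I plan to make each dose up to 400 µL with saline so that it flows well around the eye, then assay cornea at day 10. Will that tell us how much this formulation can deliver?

A low reading could make you blame the formulation for a loss caused by diluting it. At equal dose, a compact depot can give several times the tissue level of a broad bleb, possibly because spreading exposes more drug to conjunctival vessels and lymphatics.

Calculate the minimum volume as dose divided by the product of loading and maximum injectable solids: 600/(0.75 × 80) = 10 µL. Assay several test shots from the needle, since settling and dead space matter at this scale, and go higher only if delivery is erratic. Inject anteriorly for the cornea and record reflux.

The evidence is thin and may not transfer to dogs or cyclosporine, so keep a 400 µL arm that differs only in saline. Make the assay sensitive enough for that arm. For 80% power at two-sided 5% significance, use about 1 + 16(s/ln R)² animals per group, where s is the pilot standard deviation of natural-log concentrations and R is the fold difference. Assuming s = 0.6 and R = 3 gives six.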